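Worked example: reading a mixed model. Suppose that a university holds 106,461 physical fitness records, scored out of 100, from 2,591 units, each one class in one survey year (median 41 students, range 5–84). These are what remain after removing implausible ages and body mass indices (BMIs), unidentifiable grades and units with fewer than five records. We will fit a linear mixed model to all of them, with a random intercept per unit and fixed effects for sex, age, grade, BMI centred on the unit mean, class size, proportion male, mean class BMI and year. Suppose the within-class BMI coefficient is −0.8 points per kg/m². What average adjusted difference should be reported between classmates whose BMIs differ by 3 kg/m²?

Because BMI is centred on each unit's mean, its coefficient compares students in the same class and survey year. Classmates share the random intercept, class size, proportion male, mean class BMI and year, so all these terms cancel when we subtract one predicted score from the other. The unit mean cancels too, making a 3 kg/m² difference in BMI a difference of 3 in centred BMI.

Could a few classes with extreme scores be driving the coefficient? A class that scores unusually high or low overall mainly changes its own intercept. Centred BMI sums to zero within that class, so shifting everyone's score has essentially no effect on the slope. To distort it, those classes would need an extraordinary internal relationship between BMI and fitness, together with substantial weight in the fit. Even five classes of the maximum size would supply only 420 records, about 0.4% of the total. With scores bounded at 0 and 100 and implausible BMIs already removed, they have too little leverage to change the estimate materially.

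The calculation is therefore 3 × (−0.8) = −2.4 points, and its confidence limits are three times those of the coefficient. We should report that, among classmates and after adjustment for sex, age and grade, a BMI 3 kg/m² higher is associated with a fitness score that is on average 2.4 points lower.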